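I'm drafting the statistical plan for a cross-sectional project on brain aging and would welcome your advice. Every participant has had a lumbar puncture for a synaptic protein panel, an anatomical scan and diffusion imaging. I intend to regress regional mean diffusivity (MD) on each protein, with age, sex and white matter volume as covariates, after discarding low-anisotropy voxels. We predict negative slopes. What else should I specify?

Specify a second model, because ventricular enlargement predicts negative slopes too. It may lower concentrations by dilution and raise MD by CSF contamination, despite your voxel filter and white matter covariate.

1. Define V as the standardized residual from ventricular volume ~ intracranial volume.
2. Refit every protein–region pair on identical participants, adding V.
3. Tabulate both estimates, their confidence intervals, and attenuation, calculated as 1 − (new slope / original slope).

Commit to describing substantially attenuated associations as inseparable from ventricular enlargement. They aren't necessarily false, because adjusting can also remove real neurodegeneration.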